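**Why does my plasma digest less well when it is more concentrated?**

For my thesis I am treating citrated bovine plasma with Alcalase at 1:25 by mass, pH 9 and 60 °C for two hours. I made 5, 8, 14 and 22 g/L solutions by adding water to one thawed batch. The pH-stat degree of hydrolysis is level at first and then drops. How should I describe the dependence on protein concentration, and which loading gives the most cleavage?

Calling this substrate inhibition could get the cause wrong, and recommending your most dilute run could leave you well short of the attainable cleavage. Your dilutions changed salts and anticoagulant along with protein. Dialysable components can lower the measured degree of hydrolysis (DH) by about a third even at 5 g/L, and by around half towards the top of your range. The level stretch is no reassurance. Every run has the same amount of these solutes per unit of enzyme, which may be why adding water fails to cure the problem.

1. Put some untreated plasma aside. Dialyse the rest against cold distilled water in tubing with a cutoff near 14 kDa.
2. Keep renewing the bath until its conductivity stays close to that of fresh water, about 1 µS/cm. Removing these solutes is likely to gain you more than any change of loading.
3. Measure protein again, because the volume in the bag changes. Work out dilutions and Alcalase doses from the new figure.
4. Digest both preparations under your existing conditions, at least at 5 and 22 g/L.
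5. Calculate DH (%) = 100 × V × N / (m × α × h). Here V is base in mL, N is its normality, m is protein in grams, α is 0.992 for your conditions, and h is 8.3 meq/g.
6. Compare the heights and slopes of the curves. Expect the dialysed curve to be higher and roughly flat. If the drop disappears, do not ascribe it to protein concentration.
7. Confirm the gap with a free amino group assay to help exclude a titration artefact.

If the peptides themselves matter, also compare size distributions at matched DH, since they can still differ.

The evidence covers few conditions, so let your paired runs decide. Do not blame citrate without adding it back to dialysed plasma. If your eventual process uses untreated plasma, that curve remains the practical one.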